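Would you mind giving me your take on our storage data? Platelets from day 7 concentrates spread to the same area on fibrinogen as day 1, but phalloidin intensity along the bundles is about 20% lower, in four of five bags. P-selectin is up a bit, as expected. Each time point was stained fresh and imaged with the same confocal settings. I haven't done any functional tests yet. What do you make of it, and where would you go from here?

It could be a real, modest loss of bundled actin with storage, but I wouldn't believe it yet, because storage age is confounded with staining day. Laser output and phalloidin staining can easily vary by 20% at identical settings, and four of five bags is only suggestive. Unchanged area doesn't rule out a defect, since platelets can spread fully while contracting poorly.

I'd first repeat with day 1 and day 7 platelets from staggered bags, spread, fixed, stained and imaged together using one phalloidin mix. For paired comparisons, also keep fixed day 1 coverslips in PBS at 4 °C and stain them alongside day 7, checking that the wait itself doesn't reduce signal. Include intensity reference beads and treat each bag as one replicate.

In your existing images, compare total phalloidin per cell with the bundle to background ratio. A lower ratio suggests redistribution and is less sensitive to staining day, while uniform dimming means either less F-actin or a technical shift.

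Alongside that, run clot retraction at about 200 million platelets per ml in the same fresh plasma, with 1 U/ml thrombin and calcium, photographing over an hour at 37 °C. If retraction slows, check integrin activation with PAC-1 and phosphatidylserine exposure with annexin V before blaming actin. If it is normal, traction measurements could still reveal a subtler defect.

If the dimming survives matched staining, one candidate is mildly reduced myosin activity, which can loosen bundle packing without changing area. Check phalloidin intensity per bundle width by STED, with day 1 platelets in 3 µM blebbistatin for comparison. Storage may dim bundles for other reasons, so confirm any match with traction.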